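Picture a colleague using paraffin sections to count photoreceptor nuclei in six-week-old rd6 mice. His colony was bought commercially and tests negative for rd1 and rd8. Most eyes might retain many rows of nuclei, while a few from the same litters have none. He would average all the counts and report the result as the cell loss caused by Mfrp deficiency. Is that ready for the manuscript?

That average may overstate what Mfrp deficiency does. An rd6 colony from commercial stock can also contain Pde6b rd10, whose homozygotes have no outer nuclear layer at six weeks. His rd1 test covers a different exon and cannot exclude it.

He should Sanger sequence Pde6b exon 13 from the breeders and sectioned mice, looking for c.1678C>T. Dropping the empty sections would leave any carrier parents producing more affected pups. He should breed only C/C animals, remove confirmed T/T mice from the rd6 estimate, and recalculate before submitting.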